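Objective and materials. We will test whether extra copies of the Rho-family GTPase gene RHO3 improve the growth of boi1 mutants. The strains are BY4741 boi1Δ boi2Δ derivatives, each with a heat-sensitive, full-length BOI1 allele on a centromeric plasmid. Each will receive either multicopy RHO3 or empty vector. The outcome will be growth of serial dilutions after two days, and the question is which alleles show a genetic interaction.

Primary comparison. RHO3 and empty-vector transformants will be grown at 26°C and compared side by side at 35°C. The customary 37°C will not serve as the endpoint, because some full-length BOI1 alleles on plasmids in this double deletion fail at 35°C yet grow quite well at 37°C. With such an allele, both transformants would grow on the hotter plate, and real suppression could be missed.

Allele qualification. Beforehand, identical dilution series of each mutant and its wild-type BOI1 parent will spend two days on matched plates at measured temperatures of 35°C and 37°C. Alleles that fail at 35°C while the parent grows well will be included, whatever they do at 37°C.

Validity. Every test plate will carry the empty-vector control, since a plate running warm could imitate rescue. If that control grows, we will check the temperature and repeat the plate.

Interpretation. Suppression will not have to be confirmed at 37°C. We will report it when RHO3 supports growth at 35°C and the neighboring vector control fails.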